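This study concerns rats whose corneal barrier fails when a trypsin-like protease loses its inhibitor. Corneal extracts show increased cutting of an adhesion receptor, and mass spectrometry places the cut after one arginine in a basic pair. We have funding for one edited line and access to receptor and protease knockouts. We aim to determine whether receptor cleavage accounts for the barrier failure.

The customary design would eliminate both basic residues and accept normal staining as validation. We will avoid it because the extra change may contribute little while disabling the receptor, even with abundance, localization and dimerization preserved. Our line will carry glutamine at the mapped P1 arginine alone.

The first analysis determines whether the allele is usable. Otherwise normal homozygotes will be compared with wild types and both knockouts for survival, corneal histology and fluorescein uptake. A receptor-null pattern will rule out rescue testing, while a protease-null pattern will suggest a need for normal cleavage. This check is essential because the design has support from only one protein.

Next, cleaved-to-intact ratios (r) from one blot will give suppression as (r_disease − r_knockin) / (r_disease − r_healthy), using inhibitor-deficient knock-ins. Only substantial residual cutting will justify another substitution.

Rescue will be scored before allele-specific defects begin. A negative result will prompt measurement of receptor abundance and deletion of the protease in that background.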